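Mist an agar plate with oil, and halos appear around colonies that make surfactant. Their width reflects the molecules' mobility as well as their activity, so the strain with the most potent extract can have a smaller halo, probably because its peptides dissolve poorly.

Calcium imaging offers a second example. Estimates of how strongly activity spreads can fall when only a few neurons are followed in slow frames, making sparsely sampled animals look physiologically different. Each ranking partly reflects something that nobody meant to rank.

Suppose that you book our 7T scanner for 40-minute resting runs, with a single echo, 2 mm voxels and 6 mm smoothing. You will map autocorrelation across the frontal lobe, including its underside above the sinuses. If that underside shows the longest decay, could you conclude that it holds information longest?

Your locations also vary in a second respect, signal quality, and whatever else drives a score can decide who tops the list. Decay time stands where halo width or estimated spread stood, and signal quality where mobility or cell count did. At 3T, ventromedial prefrontal voxels with poor signal can decay more slowly, probably because of sluggish artifacts. Your apparent memory store could therefore be a noisy patch.

The 3T evidence is inconsistent between labs, and at 7T we can only suspect the effect, so please check. Divide each voxel's mean before denoising by its temporal standard deviation, and plot decay against this ratio. Repeat without smoothing, where thermal noise could reverse the trend. Regress the ratio out, then ask us for an independent acquisition, ideally on another scanner, and test whether its separately adjusted map agrees with yours.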